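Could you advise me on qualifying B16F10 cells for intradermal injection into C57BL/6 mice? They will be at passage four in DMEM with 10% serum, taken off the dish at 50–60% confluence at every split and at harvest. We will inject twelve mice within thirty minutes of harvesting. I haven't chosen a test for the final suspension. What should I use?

Most people would worry about cells dying while they wait, but thirty minutes on ice is well inside the one-hour limit.

The subtler issue with any last-minute test is that it can miss what cells have been through. Earlier hardship can leave them alive but performing poorly. In B16F10, growth to 80–100% confluence yields black pellets and dendritic cells that pass trypan blue yet make poorer tumors. Such cultures need replacing with a fresh thaw.

That requires crowding, however, and your dishes never go beyond 60%. You should get the gray-to-white pellets that go with good tumor formation, so don't be put off by their pallor. An ordinary trypan blue count will serve. Require at least 95% viability, keep the suspension on ice, and inject 2 × 10^5 viable cells per mouse.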